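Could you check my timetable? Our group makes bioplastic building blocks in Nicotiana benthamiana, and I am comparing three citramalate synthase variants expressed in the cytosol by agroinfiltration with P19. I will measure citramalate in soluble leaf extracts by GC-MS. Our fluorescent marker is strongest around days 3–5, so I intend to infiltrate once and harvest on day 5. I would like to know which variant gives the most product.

The signal in a leaf extract comes from product that has built up between the start of expression and harvest, so the right day depends on how quickly that product forms. Cytosolic poly-3-hydroxybutyrate (PHB) forms so slowly that it can be undetectable when reporters peak. That polymer calls for another infiltration on day 5 and a harvest on day 13.

Your product is citramalate, a soluble compound made in one enzymatic step, and it is measurable by day 5. Go ahead with your timetable.

Match the culture densities across variants, use the same proportion of P19, and infiltrate comparable mature leaves. Allow about ten biological replicates per variant, and include controls lacking the synthase to establish the background. On day 5, weigh and freeze tissue from the marked areas. Extract the soluble metabolites with an internal standard and calibrate against authentic citramalate. Check that the signals exceed the controls and your quantification limit, then compare amounts per gram of leaf. Nothing here calls for a second dose or an extra eight days.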